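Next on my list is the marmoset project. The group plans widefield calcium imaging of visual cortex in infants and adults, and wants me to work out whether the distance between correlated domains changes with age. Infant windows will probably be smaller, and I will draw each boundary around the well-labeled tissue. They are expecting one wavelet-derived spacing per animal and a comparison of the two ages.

Before comparing ages, I need evidence that each has a spacing to measure. For grating-evoked interneuron imaging in young, anesthetized ferrets, a hand-drawn region containing a uniform map is known to give about 0.9 mm, which looks much like real columns. The marmoset value may differ, so I will calculate my own.

I will start with the maps themselves, passing 0.05–3.2 mm so that a narrow filter does not introduce a rhythm. I am looking for patches that repeat. I will also plot correlation by distance, where modules produce a distinctly nonlinear curve and widespread coactivity gives an almost linear decline.

Next comes the Morlet fit over a grid of seeds. I can begin with k = 7, 24 orientations and 0.5–1 mm in 0.005 mm increments, making sure that the range covers the patch distances I see. The best wavelengths get averaged within each marmoset.

Then comes the step that matters most. Each animal's own boundary gets filled with a constant correlation and fitted in precisely the same way. If our code removes the mean and erases that input, I will first try a smooth, nonperiodic decay with noise matched to the data.

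Within each age, I will run a paired test of real against null wavelengths and tabulate both, with the confidence interval of their difference.

If the infant result looks doubtful, I will lay the infant boundaries over clearly modular maps. Recovering the original spacing would show that those small windows can reveal columns of similar strength.

A match to the null would not mean that infants lack columns, which could be masked or happen to share the null's wavelength. Spontaneous activity might still look modular. Two-photon data would give a separate view, with high correlations both under 100 µm and at 300–400 µm indicating widespread coactivation.

I will deliver the age comparison only if both groups show patches and differ from their nulls, and mark any other group's spacing as not established.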